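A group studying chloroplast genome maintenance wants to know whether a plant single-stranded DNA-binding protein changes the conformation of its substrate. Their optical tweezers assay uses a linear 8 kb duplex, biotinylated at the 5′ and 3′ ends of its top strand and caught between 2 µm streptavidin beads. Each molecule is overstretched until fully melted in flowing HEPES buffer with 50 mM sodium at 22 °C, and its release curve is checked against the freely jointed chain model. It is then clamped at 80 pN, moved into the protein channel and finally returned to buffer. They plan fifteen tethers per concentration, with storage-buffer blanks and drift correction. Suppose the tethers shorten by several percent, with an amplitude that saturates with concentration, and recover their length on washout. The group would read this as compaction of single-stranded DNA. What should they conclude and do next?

The most obvious rival to compaction is the return of base pairing, since duplex DNA is shorter than single-stranded DNA at moderate tension. It fits poorly here. Both biotins are on the top strand, so full melting releases the complement into the flow, and the release curve checks that it has gone. Moreover, 80 pN is above the overstretching force of a torsionally free duplex in this salt and far above the force that opens hairpins. Neither a leftover fragment nor secondary structure is likely to produce the shortening.

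The blank reproduces the storage buffer and the move between channels, but it lacks protein that could coat the beads. However, the tether is roughly 4.5 µm long, so a change of three percent is about 135 nm, whereas a protein coat adds only nanometers. Coating could also bias the force reading, but single-stranded DNA is so stiff at this tension that the error would need to be on the order of ten piconewtons or more. Adsorption of DNA onto coated beads is harder to exclude absolutely, although a taut strand has little opportunity for it, and irregular steps would be more likely than a reproducible, saturating response. A contaminating nuclease would break the tether, and drift would not track both concentration and washout.

The group can therefore conclude with reasonable confidence that the protein binds reversibly and compacts single-stranded DNA, in the sense of reducing its extension at 80 pN. That does not distinguish wrapping from bending or a shorter rise per nucleotide, and the half-saturating concentration is an apparent affinity under load. They should complete the series as designed, fit amplitude against concentration with tethers as replicates, and report the compaction together with the force at which it was measured.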